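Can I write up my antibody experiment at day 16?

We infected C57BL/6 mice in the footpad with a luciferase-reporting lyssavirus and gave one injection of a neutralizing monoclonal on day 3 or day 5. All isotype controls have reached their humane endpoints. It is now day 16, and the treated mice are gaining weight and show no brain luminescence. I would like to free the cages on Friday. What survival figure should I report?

Best answer: Report only "alive at day 16", and keep those mice for months. One dose may just postpone disease, even with normal immunity. Virus can keep replicating in the foot while the brain looks clear, then rebound two to three weeks after dosing. Deaths can come more than two months after infection.

Keep imaging each animal's foot, spine and brain, since rising brain signal can precede illness by days. Measure antibody half-life and calculate the fraction remaining as 0.5^(days since dosing/half-life). With a 13-day half-life, rebound can occur with a third to half still present.

Next time, add treated mice lacking adaptive immunity. If intact mice rebound on the same schedule, host control has probably failed. An equally neutralizing, Fc-disabled antibody will show how much effector functions contribute. Check final survivors by quantitative RT-PCR, because imaging misses low burdens.

Analyze days 3 and 5 separately. Earlier dosing usually protects better, and evidence for the reverse is thin. Results vary among labs, though, so check both timing and durability in your model.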